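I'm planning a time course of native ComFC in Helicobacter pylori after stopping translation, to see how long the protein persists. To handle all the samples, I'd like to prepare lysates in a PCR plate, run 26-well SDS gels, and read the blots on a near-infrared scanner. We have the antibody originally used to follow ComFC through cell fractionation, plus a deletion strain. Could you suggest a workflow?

The usual plate workflow ends with a boiling step in the thermocycler, and that would remove the signal you want to measure. This antibody detects native ComFC in unboiled extract but not in boiled extract, despite the protein being small, globular and purifiable without detergent. Changing the imager does nothing to undo what happens in the sample.

Leave the thermocycler out. Freeze the pellets as you collect them, then lyse one gel's worth at a time, cold and with protease inhibitors. Keep the plate on a chilled block. Add SDS sample buffer only when the gel is ready, and load promptly. Proteases will not have been killed by heat, and degradation in the plate would distort your decay curve.

Give every gel a deletion lane to identify the band, which may migrate oddly without heating. Expect a weak signal, and include dilutions of the time-zero extract to establish the scanner's usable range.

Should you change antibodies, compare heated and unheated portions of both strains first. With the present one, run the entire time course unboiled.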